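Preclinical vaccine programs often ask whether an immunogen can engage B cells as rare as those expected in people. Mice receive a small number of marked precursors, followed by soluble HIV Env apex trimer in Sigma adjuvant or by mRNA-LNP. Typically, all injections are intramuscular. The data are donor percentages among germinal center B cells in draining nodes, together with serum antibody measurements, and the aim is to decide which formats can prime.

The apex epitope exists only on an intact trimer, and the soluble protein must carry that structure from syringe to follicle. With mRNA, cells make the trimer after injection.

Recruitment therefore depends on precursor frequency, affinity, and how much intact epitope reaches B cells. Sharing an injection site does not equalize that last quantity. This protein formulation can give almost no priming intramuscularly while an equal intraperitoneal dose works, although structural loss remains an unproven explanation.

A test of capability must consequently use the permissive route. Combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant, mix for at least 25 minutes, and deliver it intraperitoneally. In spleen, on days 8 and 13, calculate 100 × donor germinal center B cells ÷ all germinal center B cells, confirming epitope specificity. Keep mRNA intramuscular, and add intramuscular protein to assess route, reading draining nodes for both.

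Any resulting ranking describes complete regimens. Support is confined to one mouse-tested formulation, so try new formulations both ways and do not infer failure in primates.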